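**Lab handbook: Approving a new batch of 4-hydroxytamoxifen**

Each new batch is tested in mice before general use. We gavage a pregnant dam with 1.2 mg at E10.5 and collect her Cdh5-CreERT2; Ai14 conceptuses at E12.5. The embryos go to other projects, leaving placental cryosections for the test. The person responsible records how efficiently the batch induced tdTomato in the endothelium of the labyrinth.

1. **Stain for Endomucin or CD34.** Endothelium needs an independent marker, because this driver also labels trophoblast bordering maternal blood. Total red area would mix the two.
2. **Stain an adjacent section for tdTomato, MCT1, and MCT4.** Expect labeling in sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, but none in MCT4-positive syncytiotrophoblast II. Omitting MCT1 makes the driver look falsely specific.
3. **Examine the layers by confocal microscopy.** They are thin enough to blur together otherwise. Assign signal on the maternal side of the MCT4 band to trophoblast, confirming it by MCT1 or a giant nucleus.
4. **Divide red, marker-positive vessel-lining cells by all marker-positive vessel-lining cells.** This gives endothelial efficiency, and most cells should be labeled.
5. **Score blood progenitors separately.** Roughly 70% should also be red. Require nuclear RUNX, c-Kit, and a location within a fetal vessel, because giant cells express c-Kit too.
6. **Repeat the layer check whenever the dose, stage, reporter, or Cdh5 line changes.** These expectations rest on little evidence, and the completeness of trophoblast labeling is unknown.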